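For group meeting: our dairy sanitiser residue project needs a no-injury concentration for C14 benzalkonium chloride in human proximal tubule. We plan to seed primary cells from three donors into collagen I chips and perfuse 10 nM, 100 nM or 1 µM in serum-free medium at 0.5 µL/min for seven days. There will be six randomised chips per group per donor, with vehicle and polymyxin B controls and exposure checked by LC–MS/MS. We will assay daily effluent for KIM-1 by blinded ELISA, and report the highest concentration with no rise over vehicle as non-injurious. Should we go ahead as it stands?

Our first question is whether the cells will see the dose. C14 benzalkonium is a greasy cation that sticks to tubing and chip surfaces, and at 10 nM much of it could disappear. We already have LC–MS/MS to reveal that and give us the delivered concentration. Sample volume is also fine, since 0.5 µL/min yields 720 µL a day, enough for both assays. Three donors with six randomised chips per group is reasonable for an initial estimate, although it won't capture every susceptible person.

The harder question is what a flat KIM-1 trace would mean. To raise effluent KIM-1, living cells have to make the protein and shed its ectodomain. Benzalkonium can accumulate in mitochondria and impair respiration, and at higher local levels it disrupts membranes. Cells that are short of energy, dying or detaching might release no more KIM-1 than vehicle controls, or even less. Cultured proximal tubule cells also tend to express it at baseline, so fewer cells each shedding more could give an unchanged total. We can't assume 1 µM is too low for this, because seven days of perfusion continually resupplies a compound that partitions into a very small mass of cells.

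Do our existing safeguards cover that? Daily sampling improves our chance of catching a brief peak, but only if one occurs. Polymyxin B would show that the chips can respond to polymyxin B, which enters and injures cells by a different route. Neither establishes that benzalkonium injury must raise this marker. Our reporting rule could therefore select a concentration that had stripped the tubule and call it harmless.

We think that is a credible risk, though far from certain, and too consequential for a safety figure. We should go ahead with one addition: live/dead staining with nuclear counts on the same chips at day seven, scored blind. We will call a concentration non-injurious only if viable cell number is preserved and KIM-1 stays at vehicle levels, both there and at every lower dose.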